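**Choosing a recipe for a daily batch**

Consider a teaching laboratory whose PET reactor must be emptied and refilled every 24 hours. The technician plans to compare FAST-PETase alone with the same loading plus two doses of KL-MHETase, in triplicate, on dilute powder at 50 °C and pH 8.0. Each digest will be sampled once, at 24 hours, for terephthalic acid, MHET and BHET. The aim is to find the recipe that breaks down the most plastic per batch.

One sampling time misleads when it precedes the harvest, because free KL-MHETase lowers first-day conversion although an intermediate dose wins by the second. That pattern varies among laboratories and calls for a local check against FAST-PETase alone. Here, however, the sample falls at the fixed harvest and that control is already included, so the plan is sufficient.

The technician should proceed, calculating conversion as the three products' total moles times 192.2 g/mol over the initial grams of PET, and adopt whichever recipe scores highest at 24 hours.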